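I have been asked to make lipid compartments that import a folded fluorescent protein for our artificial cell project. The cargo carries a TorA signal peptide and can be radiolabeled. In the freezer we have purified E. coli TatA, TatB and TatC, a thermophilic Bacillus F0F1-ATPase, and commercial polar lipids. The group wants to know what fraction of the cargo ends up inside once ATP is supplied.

My parts list is missing MPIase, the inner-membrane glycolipid that seems to gather precursors before TatC inspects them. With just translocase, ATPase and phospholipids, I should expect essentially no import. Neither bought lipids nor a crude membrane extract will reliably supply it, so my first job is to obtain MPIase purified from E. coli.

Then I will proceed as follows.

1. I sonicate 13 mg of polar lipids at 20 mg/mL in 50 mM HEPES-KOH, pH 7.5, with 1 mM dithiothreitol, and dissolve them in 5% octyl glucoside for 15 minutes on ice.
2. I stir with 200 mg of Bio-Beads SM-2 for 30 minutes at 4°C, then add 1 µM F0F1, 100 µg each of TatB and TatC, and 100–1,000 µg of TatA.
3. After at least three hours of mixing at 4°C, I remove the beads and pellet for an hour at 170,000 × g.
4. I make separate liposomes carrying MPIase and dioleoylglycerol, each at 25% of phospholipid. Four parts proteoliposomes to one part of these, by phospholipid, gives about 5% of each. Three rounds of freezing, thawing and sonication fuse them, and I extrude through 0.4 µm pores.
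5. I add labeled cargo, 1 mM ATP, 1 mM MgSO4 and an ATP-regenerating system for 45 minutes at 37°C.
6. I digest with 0.5 mg/mL proteinase K for 20 minutes at 25°C and precipitate with trichloroacetic acid.

Import is protected cargo over input, corrected for loading. Full-length precursor counts, since its signal may never be cut.

Protection should disappear with dioleoylglycerol-only donors, without Tat or F0F1, with a protonophore, and with a twin-lysine signal. Digestion in detergent matters especially, because a folded fluorescent domain can resist protease by itself.

I will warn the group that yields will probably be low. The evidence is narrow and the dose is not optimized, so I will run a natural Tat substrate beside our cargo.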